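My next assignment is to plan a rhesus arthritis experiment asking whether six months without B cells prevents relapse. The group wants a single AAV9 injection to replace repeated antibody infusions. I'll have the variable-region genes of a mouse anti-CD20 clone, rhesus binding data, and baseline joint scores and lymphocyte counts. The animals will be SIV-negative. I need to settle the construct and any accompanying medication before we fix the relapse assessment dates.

Relapse scores will answer our question only if B cells stay away. My reflex is to protect a mouse antibody with immunosuppressants, but those could prevent relapse themselves. Grafting would delay us without ruling out anti-drug antibodies (ADA).

Neither is always necessary, since a vectored mouse–rhesus chimera can deplete cells for months unaided. However, abundant targets and lasting depletion in uninfected animals are untested with this design, so I need a pilot.

I'll put the unchanged variable domains on C9-tagged rhesus IgG1-M428L/N434S and add three miR-142 target sites. Two or three AAV9-seronegative, SIV-negative animals resembling our cohort will get 3 × 10^12 genome copies/kg intramuscularly. I'll follow serum antibody, ADA, CD19-based B cell counts and tag staining for 13 weeks.

Should antibody collapse with rising ADA, I'll try another clone or grafting first. If coated cells persist, I'll change antibodies, and if neither antibody nor ADA appears, I'll examine the vector. Once antibody plateaus with B cells absent, I'll schedule the relapse study without added drugs.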